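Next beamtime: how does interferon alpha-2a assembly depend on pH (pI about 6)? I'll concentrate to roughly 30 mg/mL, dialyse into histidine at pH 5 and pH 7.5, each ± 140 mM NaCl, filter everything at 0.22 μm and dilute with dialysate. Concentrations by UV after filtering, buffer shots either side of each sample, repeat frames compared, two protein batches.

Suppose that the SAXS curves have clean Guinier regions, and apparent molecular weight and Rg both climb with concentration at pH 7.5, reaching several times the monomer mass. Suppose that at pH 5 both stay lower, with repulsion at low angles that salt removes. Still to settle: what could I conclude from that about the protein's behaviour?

Forward scattering divided by concentration gives the apparent mass. UV measurement after filtering accounts for protein losses, matched dialysate supports the subtraction, and frame comparisons check for radiation damage. Clean Guinier regions argue against large aggregates dominating the signal.

At pH 7.5, mass and Rg rise together to values well beyond a monomer, which indicates self-association. Since the samples are diluted from a concentrated stock, the smaller sizes at lower concentration also mean that the assemblies come apart. A fixed fraction of irreversible aggregate would give a roughly constant apparent mass.

At pH 5, the protein is below its pI and positively charged. Low-angle suppression that disappears with salt fits screened electrostatic repulsion. Repulsion itself lowers apparent mass and Rg, so the samples with salt give the fairest comparison, and these stay lower too.

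Could histidine be producing the difference? It is present at both pH values, although it changes from about 90% cationic at pH 5 to mostly neutral at pH 7.5. It would have to bind strongly and selectively enough in one form to drive or block a severalfold change in mass. At ordinary buffer concentrations, its interactions with proteins are generally weak, and its ionic contribution is small beside 140 mM NaCl. It might shift the association strength somewhat, but the protein's own change in charge explains the pattern well, and nothing here points to specific binding.

These averaged curves would not, by themselves, identify a unique oligomer or assembly pathway. If both batches agree, I can conclude that interferon alpha-2a undergoes pH-dependent, reversible self-association under these conditions. At pH 7.5, it forms soluble oligomers whose average size grows with concentration. At pH 5, it is much less associated and electrostatically repulsive at low salt, and screening that repulsion is not enough to produce the assembly seen at pH 7.5.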